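When is a blank too empty? A tagged protein inside delivery particles can be measured by the light it generates with a detection enzyme. Untagged particles can give some light too, possibly by weakly activating that enzyme, so a buffer blank inflates the estimate. In general, a control lacking the whole material cannot isolate one of its properties.

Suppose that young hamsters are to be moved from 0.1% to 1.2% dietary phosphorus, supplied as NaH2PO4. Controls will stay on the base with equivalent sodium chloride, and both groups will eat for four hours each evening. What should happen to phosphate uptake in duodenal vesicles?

One group receives a whole salt, and will respond to all of its properties. Phosphate is the tag, acidity is the particle's background, and sodium chloride is a blank that misses it. Unlike background light, however, this contribution cannot be assumed simply to add on.

One would expect abundant phosphate to lower uptake. In rats, acidic high-phosphate food can instead raise it, although pH-matched food has not reproduced this. Acid is only a suspected cause and results differ among laboratories, so in hamsters a rise is merely a possibility to check.

Add a diet made with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Bring it and the base to pH 7.2, measured in water slurries, and equalise sodium and potassium across groups. A rise on both supplemented diets supports phosphate, while a rise on the acidic one alone implicates the formulation.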